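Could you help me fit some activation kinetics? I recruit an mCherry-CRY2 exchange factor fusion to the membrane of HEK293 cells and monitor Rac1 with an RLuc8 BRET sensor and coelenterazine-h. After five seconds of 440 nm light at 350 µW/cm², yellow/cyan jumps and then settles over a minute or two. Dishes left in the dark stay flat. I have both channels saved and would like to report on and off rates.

A fit to these traces could report the luciferase's recovery as Rac1 switching off. Exposures like yours reversibly depress RLuc8/coelenterazine-h output, especially in cyan, for up to roughly two minutes. Division does not remove this, since losing a tenth of cyan alone would lift the ratio by about 11%. Your dark dishes never received the light, so they cannot exclude it.

I would collect new data in this order.

1. Change the stimulus to a single 100 ms flash at 490 nm, with wavelengths near 440 nm blocked. This is the essential change, because it can still activate CRY2 without dimming the donor.
2. Find cells by mCherry. Beginning near 55 µW/cm², adjust to the smallest dose that consistently produces membrane recruitment.
3. Flash sensor-only cells identically in coelenterazine-h, and require a level ratio.
4. Give those controls your old stimulus too, and compare each channel with your saved traces. Real BRET increases also reduce cyan, but a dip without CRY2 points to the illumination.

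Fit the new recordings once step 3 passes.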